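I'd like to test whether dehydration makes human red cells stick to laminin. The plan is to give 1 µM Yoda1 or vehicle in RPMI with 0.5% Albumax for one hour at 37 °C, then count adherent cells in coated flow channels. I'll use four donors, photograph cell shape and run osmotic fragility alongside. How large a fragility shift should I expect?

Your design assumes that the treatment has done its work by a fixed, early time. A change that builds gradually can be invisible then, however large it later becomes. Ceramic bone scaffolds offer an example: some appear harmless to blood cells after an hour but burst many over a day, possibly by steadily altering the liquid.

For you the gradual change is water loss, so expect essentially no shift. You would be comparing two similarly hydrated samples, and might wrongly decide that dehydration doesn't affect adhesion.

Although 1 µM Yoda1 dehydrates cells within 30 minutes in saline with 2 mM calcium, it takes about 6 hours to do so detectably in RPMI/Albumax, probably owing to the lower calcium. Curves overlap for the first 3 hours or so. Your photographs won't help, since shape changes within minutes, well before measurable water loss.

Measure fragility and adhesion together at 0.5, 3, 6 and 24 hours, each against the same donor's vehicle, and add the 30-minute saline treatment as a positive control for dehydration.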